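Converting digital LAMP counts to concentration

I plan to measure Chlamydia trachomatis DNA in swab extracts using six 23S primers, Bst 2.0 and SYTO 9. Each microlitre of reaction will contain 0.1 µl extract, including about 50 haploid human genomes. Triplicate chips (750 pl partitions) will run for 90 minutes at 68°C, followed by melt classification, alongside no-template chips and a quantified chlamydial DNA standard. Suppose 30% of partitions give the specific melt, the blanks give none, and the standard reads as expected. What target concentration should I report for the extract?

I start with occupancy, because some positive partitions will hold more than one template. With 30% positive, the Poisson mean is −ln(0.70), or 0.357 per partition. Dividing by 0.00075 µl gives about 476 copies per microlitre of reaction, and the tenfold dilution makes that about 4,760 per microlitre of extract.

Could the human DNA distort this, given that the blanks don't contain any? Fifty haploid genomes weigh roughly 0.17 ng, so each partition receives on average about 0.04 of a genome, or 0.12 pg. That is a very light load, with little prospect of tying up the polymerase or primers. Any nonspecific products should mostly be rejected by their melt, and to inflate the result by even 10% they would have to mimic the specific melt in over 2% of all partitions. A delay would matter only if it pushed true positives beyond 90 minutes, which is several times a typical LAMP reaction time. I don't find either likely.

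I also wonder whether every template starts amplifying, since digital LAMP can undercount. The quantified standard reading as expected answers that directly, so I have no reason to apply an efficiency correction.

That leaves the unit. C. trachomatis carries two rRNA operons, which can enter separate partitions if the DNA is sheared or travel together on a long fragment. This could change a conversion to genomes by up to twofold, but I can avoid that assumption by reporting the amplifiable target I actually counted.

I would report about 4.8 × 10³ amplifiable 23S target copies per microlitre of extract, equivalent to 4.8 × 10⁶ per millilitre, using only the specific-melt partitions and making no correction for human DNA.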